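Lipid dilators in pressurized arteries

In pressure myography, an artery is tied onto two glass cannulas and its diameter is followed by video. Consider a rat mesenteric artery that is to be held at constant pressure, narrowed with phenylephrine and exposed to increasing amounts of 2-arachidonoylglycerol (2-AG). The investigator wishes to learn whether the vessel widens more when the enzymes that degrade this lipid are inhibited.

Diameter, like force, reports any loss of tone. In wire-mounted rat mesenteric arteries, 300 nM JZL184 or 30 nM MAFP suffices to enhance 2-AG relaxation, while more may relax the vessel directly. Micromolar doses taken from cell culture could thus masquerade as enhanced dilation.

Begin with either low concentration for 40 minutes. In a few pairs of constricted vessels, apply only inhibitor or matched vehicle, and track diameter through the incubation and a curve's duration. Extra widening calls for less inhibitor and another check. If constriction holds equally, proceed to 2-AG.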